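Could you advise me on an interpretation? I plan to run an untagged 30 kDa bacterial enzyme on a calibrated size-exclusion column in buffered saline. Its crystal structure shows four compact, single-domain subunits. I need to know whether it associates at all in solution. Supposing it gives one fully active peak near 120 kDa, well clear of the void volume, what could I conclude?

Most people would worry about an unfolded monomer eluting early, but full activity in the peak answers that.

Your argument also resembles a riskier one, in which a familiar position is taken as proof of identity. Different species can share a position when shape offsets mass. A compact hexamer can thus pass for the crystallographic tetramer, and one strain-specific cysteine can change which assembly forms. That spoils a conclusion when the confusable species would give different answers.

For your question, they give the same answer. Four subunits and six are both associated, and neither calibration error of about 25% nor modest shape effects will make a compact 30 kDa monomer look four times heavier.

Run the column as planned. Given that result, report that the enzyme self-associates, with an apparent mass near 120 kDa, and state the buffer and loading concentration. Your claim needs no exact subunit count or further mass measurement.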